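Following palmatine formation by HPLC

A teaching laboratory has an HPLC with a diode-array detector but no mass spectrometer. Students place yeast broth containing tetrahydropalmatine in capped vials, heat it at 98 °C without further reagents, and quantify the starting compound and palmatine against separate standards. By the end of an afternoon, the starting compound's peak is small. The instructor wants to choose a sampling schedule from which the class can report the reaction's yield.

A shrinking substrate peak records only the first step of this four-electron oxidation, whichever detector is used. Palmatine appears much later, probably through partly oxidized species that neither calibrated peak includes. An afternoon's substrate loss can therefore overstate product three- to fivefold, while the palmatine formed by then may be only a quarter of that attainable in 36 hours.

Spread the exercise over two days. Inject unheated broth to establish molar substrate S0 and product P0, and calibrate palmatine up to their sum. Fill replicate vials equally, leaving air above the liquid, and withdraw sets after 4, 12, 24, 36 and 48 hours. Accept an endpoint only when palmatine, P, holds steady within replicate error over many hours. An extra hour is too short to reveal a slow rise.

Report (P − P0)/S0 at that endpoint, and only then describe missing material as lost. No single answer should be expected, since broths give anywhere from about one third to four fifths. The best duration is not established, so check it for each new medium or vial.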